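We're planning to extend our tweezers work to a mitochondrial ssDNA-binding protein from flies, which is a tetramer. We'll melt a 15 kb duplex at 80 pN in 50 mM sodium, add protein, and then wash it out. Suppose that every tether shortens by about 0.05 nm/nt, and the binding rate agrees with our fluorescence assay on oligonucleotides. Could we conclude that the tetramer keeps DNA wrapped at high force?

That inference treats the tether as one cord throughout, although a second lies limp next to it. Bind two cords together under a constant pull and each is stretched by only half of it. They become shorter without being coiled around anything.

Your second cord is the displaced complement, and a tetramer has several binding surfaces with which it might catch both strands. That is conjecture for your protein, and even where the effect is best supported, bridging is inferred and hasn't been seen directly. Still, it would make wrapping seem much more resistant to force than it is. The agreement in rates wouldn't help, since binding could set the pace of either process.

So no, and the size you suppose would make coupling the leading explanation. Bare ssDNA extends about 0.60 nm/nt at 80 pN and 0.55 at 40 pN, so moving the load onto two strands accounts for your entire signal. Check those figures in your own buffer. Then put both beads on one strand, digest the other with an exonuclease, and repeat at the same force. Use washout and binding rates to confirm that occupancy, c/(c + koff/kon), is high. If the shortening largely disappears, it needed the complement. Only what survives on the single strand, followed across several forces, can support wrapping.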